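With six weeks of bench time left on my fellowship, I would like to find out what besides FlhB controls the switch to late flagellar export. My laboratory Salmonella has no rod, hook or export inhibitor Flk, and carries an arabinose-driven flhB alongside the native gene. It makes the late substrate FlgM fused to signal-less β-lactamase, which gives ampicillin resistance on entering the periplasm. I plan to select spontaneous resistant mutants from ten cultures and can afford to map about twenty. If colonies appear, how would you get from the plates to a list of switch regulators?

Before mapping anything, find out which survivors need the flagellar exporter. In your Salmonella background, this selection yields secY mutants and export-pore mutants, and a search confined to switch regulators misses both. The secY class can account for about half of colonies picked by size. It very likely moves the reporter through the general Sec pathway, bypassing the flagellum.

1. Grow your ten independent cultures with 0.2% arabinose. Expressing the second flhB copy masks the common flhB mutants and lowers mutant frequency at least a hundredfold.
2. Spread 10^9 cells from each on bile-salt agar containing 0.2% arabinose and 15 µg/mL ampicillin. Incubate overnight at 37°C, then replica-plate onto the same medium.
3. Keep one large and one small colony per culture. That gives your twenty isolates, although estimating class shares would require random picks.
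4. Delete fliP, an essential part of the export pore, in a copy of every isolate. Retest resistance beside the undeleted original. Protect the time for this step above all others.
5. Put isolates that stay resistant aside as nonflagellar. Sequence their secY and the reporter's upstream junction, where deletions can supply a signal peptide.
6. Map and sequence those that lose resistance, starting with the flhBAE and fliE–fliR regions. The pore mutations lie in fliP, fliQ or fliR.
7. Delete the hook-length ruler gene fliK in the original flagellar isolates. Pore mutants need FliK despite having nothing to measure, whereas mutants lacking FlhB's cleaved domain do not. Mutations in fliK itself arise too, so let the sequence assign the gene.

Don't spend a week restoring Flk, because it inhibits both the pore mutants and those FlhB mutants. Nor should you reject a pore candidate for exporting early substrates normally, although most export them poorly. Build your list from the mapped mutations whose resistance disappears without fliP.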